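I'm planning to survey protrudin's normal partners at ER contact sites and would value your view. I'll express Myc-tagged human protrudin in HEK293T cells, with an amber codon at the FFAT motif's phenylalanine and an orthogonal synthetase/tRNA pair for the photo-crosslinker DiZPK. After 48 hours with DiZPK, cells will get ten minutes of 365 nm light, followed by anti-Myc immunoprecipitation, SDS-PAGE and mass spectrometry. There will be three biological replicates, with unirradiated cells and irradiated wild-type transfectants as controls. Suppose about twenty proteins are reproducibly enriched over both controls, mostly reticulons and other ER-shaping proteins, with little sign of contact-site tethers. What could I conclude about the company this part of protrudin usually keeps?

You could conclude very little about this motif's usual partners, because the probe has probably disabled it. Your list describes the neighbours of an FFAT-defective protrudin.

The phenylalanine fits into a hydrophobic pocket on the MSP domain of VAPA and VAPB and is central to binding. DiZPK, a long, flexible lysine derivative, is a poor substitute, and essentially every molecule able to crosslink carries that change. Losing VAP and its associated tethers is therefore expected. Protrudin's membrane segments still hold it in the ER among reticulons and other shaping proteins, so these may be real neighbours without being normal contacts of the motif. Your controls establish dependence on light and DiZPK, but cannot restore a lost interaction.

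Keep the phenylalanine and try several amber positions flanking the motif, sparing its core and acidic residues. Before mass spectrometry, choose variants that co-immunoprecipitate VAP and localise like wild type, then look for a light-dependent VAP adduct as your positive control.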